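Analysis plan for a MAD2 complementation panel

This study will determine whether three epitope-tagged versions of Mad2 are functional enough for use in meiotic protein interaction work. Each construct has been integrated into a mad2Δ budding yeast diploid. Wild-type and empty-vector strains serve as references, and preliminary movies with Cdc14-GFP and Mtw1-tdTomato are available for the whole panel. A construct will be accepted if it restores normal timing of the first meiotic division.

**Endpoint.** Anaphase I will be defined by bulk Rec8 loss. Cells lacking Mad2 often release Cdc14 ahead of kinetochore splitting, so a release endpoint would distort the empty-vector baseline and possibly the values for weak constructs. These cells also enter metaphase I late and spend less time in it. A nonfunctional construct could therefore have a nearly normal total, and rescue must be judged for each interval.

**Strains.** The panel will be rebuilt with Rec8-GFP in place of Cdc14-GFP. A mad3Δ strain will be added as a reference for checkpoint loss with normal event order, bearing in mind its own defect in chromosome association with the spindle.

**Calibration.** Pilot movies of every genotype will be used to match a Rec8 intensity threshold to poleward separation. One rule will then be locked. Where Rec8 cannot be tagged, onset of sustained spindle elongation will substitute, after validation against Rec8 in a companion strain.

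**Scoring.** Each cell will receive three times.

1. Prophase exit, t0, is the frame in which dispersed kinetochores gather into one cluster.
2. Metaphase I entry, t1, is the frame in which the cluster resolves into two.
3. Anaphase I onset, t2, is the first frame of a steep, persistent decline in bulk Rec8. Residual pericentromeric signal is expected until meiosis II.

**Decision.** We will report t1 − t0, t2 − t1 and t2 − t0 for independent cultures. A construct passes only if both component intervals match wild type within margins set before scoring. Defects not shared by mad3Δ will not be ascribed to checkpoint loss.

**Event order.** In the original strains, Cdc14 release time minus splitting time will be plotted for individual cells. Negative values will be retained, because excluding them would flatter poorly functioning constructs.

**Limitations.** The cause of the reversal is unknown, and partly functional Mad2 may behave differently from the deletion. Any offset between Cdc14 release and Rec8 loss will be estimated across matched strains, using splitting as the shared landmark.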